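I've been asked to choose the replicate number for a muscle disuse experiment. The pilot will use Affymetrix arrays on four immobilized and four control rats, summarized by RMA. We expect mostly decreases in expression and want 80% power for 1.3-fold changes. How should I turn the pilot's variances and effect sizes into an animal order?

Both inputs come from normalizing samples that differ mainly in one direction. Forcing such samples into agreement probably pushes stable measurements aside, by different amounts at different signal levels.

RMA can leave just this intensity-dependent skew. If it varies among my replicates, variance swells and I order too many rats. If it separates the groups, it could generate most of the modest hits, and I'd be powering a study to chase artifacts.

So the calculation waits for M-versus-A plots, between groups and for each array against a trimmed-mean reference. If they bend, I'll remove control probe sets, then discard those with the highest rank variance across all arrays in four equal rounds, re-ranking each time, until 5,000 remain. I'll fit each array's lowess curve to that one set, span 0.25, and subtract it from all its log2 values. Once the plots are flat, I'll take my variances and effect sizes from the corrected matrix.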